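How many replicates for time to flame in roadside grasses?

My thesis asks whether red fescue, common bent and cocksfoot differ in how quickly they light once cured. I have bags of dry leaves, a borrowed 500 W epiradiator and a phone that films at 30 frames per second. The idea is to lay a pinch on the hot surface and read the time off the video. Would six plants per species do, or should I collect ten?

Best answer: Your thin, dry leaves will be touching a 500 W disc. They may flame as they land, so the video would mostly record how fast you let go. Neither ten plants nor a better camera is likely to recover species differences from that.

Give the leaves gentler heat by mounting 2-mm wire mesh about 1 cm over the surface. With nothing on it, the mesh should read 370–400 °C by thermocouple, in a steady vertical airflow of 0.1 m/s. Replace the pinch with 0.2 g cut to 2-cm lengths, since less may not light and more makes pile height matter. Ignition should then take around one to four seconds, which your phone can resolve.

This recipe has not been widely validated, so rehearse with your thinnest and thickest leaves. The quickest must take clearly longer than loading does, and the slowest must still flame. Move the mesh up for instant flames or down for smouldering, then clamp it. Count frames from placement to first flame, and choose your replication from the variance among plants in that rehearsal.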